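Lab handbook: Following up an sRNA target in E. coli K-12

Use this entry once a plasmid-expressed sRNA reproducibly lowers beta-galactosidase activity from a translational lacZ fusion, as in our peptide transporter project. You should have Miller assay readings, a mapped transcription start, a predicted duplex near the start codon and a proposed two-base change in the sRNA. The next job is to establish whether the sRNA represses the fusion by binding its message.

A quick test of just the predicted duplex can label a direct target as indirect. The same sRNA bases may bind two sites, and if repression needs both, repairing one will not restore it.

1. Search before ordering anything. Compare the 10–15 sRNA nucleotides surrounding the change with the full leader and early coding region, permitting wobble pairs. Mask the best hit, predict again and inspect manually. Retain short, weak and upstream matches, because any site overlooked here goes unrepaired in every construct.

2. Sketch each duplex separately, so you know which target bases face the mutated ones.

3. Pick substitutions that restore each duplex. Preserve the Shine-Dalgarno core, start codon and local structure, since the fusion must still translate.

4. For two sites, make two single-site fusions and a combined one. The combined fusion carries four substitutions and is the only one offering the mutant sRNA both contacts.

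5. Assay these and the unaltered fusion with empty vector, wild-type sRNA and mutant sRNA. Fold repression is empty-vector activity divided by activity with sRNA. Calculate it within each fusion, because leader changes can move the baseline.

6. Read the panel as a whole. Both sites contribute if only the combined fusion responds well to the mutant while escaping the wild type. They are probably redundant if each single-site fusion responds to both sRNAs. Lingering wild-type repression therefore cannot exclude a site.

7. Compare both sRNAs in gel shifts on the combined mutant RNA, to check that binding switches too. Claiming simultaneous occupancy would require stoichiometry measurements.

Record an earlier single-site failure as inconclusive. If there is no further site, or combined repair fails, consider misfolding, misprediction or indirect control. A clean single-site switch needs no more constructs. Evidence for needing joint repair is thin and its frequency unknown, so let the panel decide for your target.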